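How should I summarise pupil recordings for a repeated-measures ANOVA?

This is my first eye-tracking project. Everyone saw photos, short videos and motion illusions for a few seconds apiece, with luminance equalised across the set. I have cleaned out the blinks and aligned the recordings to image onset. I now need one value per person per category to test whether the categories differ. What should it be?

Use mean diameter over the whole presentation minus the prestimulus baseline, then average across each person's trials in that category. Keep the window the same throughout.

You may be advised to cut a second or two to remove the light reflex. With equalised luminance, that can remove your clearest difference. Curves can part company around 350-500 ms, and illusions may produce a short constriction. Keep only its rebound and you might report plain dilation.

Run a second within-person comparison on b from diameter = a + b × time, fitted at around 400-650 ms. It will catch a dip that averages away. Don't treat those numbers as settled, as the evidence is sparse and a brighter onset can keep the reflex dominant for longer. Check pilot traces, publish the full curves, and say whether cutting the first second changes anything.

A significant result only shows that the stimuli differ. To argue for perception, you need physically similar patterns that look motionless, preferably with matched contrast and spatial frequency. Also compare people who did and didn't report motion in an identical image, checking that they fixated equally well.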